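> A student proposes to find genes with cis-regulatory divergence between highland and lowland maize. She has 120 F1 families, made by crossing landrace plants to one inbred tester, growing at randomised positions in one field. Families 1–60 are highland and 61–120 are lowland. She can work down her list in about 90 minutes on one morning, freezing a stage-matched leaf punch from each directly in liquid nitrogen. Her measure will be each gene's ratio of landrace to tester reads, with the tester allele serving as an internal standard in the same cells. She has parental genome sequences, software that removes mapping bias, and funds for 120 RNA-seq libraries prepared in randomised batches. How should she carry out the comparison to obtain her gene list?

Let's follow a punch from the plant to the ratio. Both alleles share a nucleus, so they see the same transcription factors, and an imbalance points to cis differences. Could field patchiness mimic a population effect? Positions are randomised, so that mostly adds noise. Library batches are randomised too, mapping bias is handled, and immediate freezing leaves little chance for decay.

But what does the nitrogen preserve? It preserves the leaf as it was at that minute. If she works down her list, every highland leaf is frozen in the first 45 minutes and every lowland leaf in the last 45. Meanwhile light and temperature are rising and the circadian clock is advancing, and many leaf transcripts change substantially on that timescale.

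It is tempting to say the tester takes care of this, and it does if both alleles change by the same factor. Suppose, though, that highland and lowland plants share an identical light-responsive promoter, while the tester has a less responsive version. The ratio might be one early on and two an hour later, in every family. She would record one for highland and two for lowland, and report divergence between identical alleles. The tester is itself a regulated allele, and because every family carries it, its quirks would reproduce convincingly across all sixty replicates in a group.

Could she correct for time afterwards? Only poorly, because the groups would never overlap in time, and a mid-session switch in expression would look just like ancestry. I can't say how many genes would be affected, but I'm confident the risk is real, and removing it costs almost nothing.

So she should collect in sixty consecutive pairs, each containing one randomly chosen highland family and one lowland family in random order, all on the same morning. Then she can prepare the libraries as planned and test each gene for a highland versus lowland difference in allelic ratio, with families as replicates and collection time in the model. The genes passing her false discovery threshold are her list.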